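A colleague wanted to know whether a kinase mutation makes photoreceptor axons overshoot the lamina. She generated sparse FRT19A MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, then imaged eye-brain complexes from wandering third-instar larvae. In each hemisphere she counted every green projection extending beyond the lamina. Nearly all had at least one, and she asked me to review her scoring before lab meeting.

Her counts probably include Bolwig's nerve, the larval optic nerve. Expect it to be GFP-positive in this genotype despite Tub-Gal80, so even a preparation without clones should show one bundle running through the optic stalk into the brain. It normally passes the lamina, adding one false overshoot per hemisphere.

She should find the bundle that crosses the disc from the mouth-hook side without cell bodies there, exclude it, and recount only axons traceable to green disc cells. The evidence for this labeling is limited, so she should confirm it in unshocked larvae of the same genotype.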